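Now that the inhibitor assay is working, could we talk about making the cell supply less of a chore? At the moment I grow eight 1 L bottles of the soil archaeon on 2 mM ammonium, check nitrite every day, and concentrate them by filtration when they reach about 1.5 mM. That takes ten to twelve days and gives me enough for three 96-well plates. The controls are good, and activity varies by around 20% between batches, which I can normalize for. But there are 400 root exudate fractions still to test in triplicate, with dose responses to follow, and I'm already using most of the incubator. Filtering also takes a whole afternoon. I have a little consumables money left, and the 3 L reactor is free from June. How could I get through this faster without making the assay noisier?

I'd first try using far fewer cells per well. Each well currently takes nearly 30 mL of culture, and with a nitrite readout you can probably cut that severalfold.

1. Test your next washed concentrate at full, half, quarter and eighth strength, extending the incubation to compensate. Choose the lowest density that gives linear production, a Z′ above 0.5 and a similar IC50 for your reference inhibitor. Seal plates against evaporation.

2. Screen each fraction once, then retest hits and borderline results in triplicate. That's five plates instead of fifteen, with 16 controls on each. Use duplicates if weak hits matter.

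3. Harvest 75 to 80% of each bottle and refill with warm medium, which should shorten the cycle to roughly four to six days. Keep the harvest nitrite constant, and restart from stock every few cycles.

4. Spend the money on larger-area PES filters or a reusable tangential flow cassette, checking activity recovery first.

At quarter strength, one current batch would cover the whole primary screen. Check hits in cell-free nitrite standards, since exudates can interfere with Griess chemistry.

If you're still short, try one bottle at 5 mM ammonium, watching the pH. If your strain needs pyruvate to scavenge peroxide, raise that to at least 2.5 mM, or growth may stop while nitrite keeps rising. Check cell counts and IC50 before switching.

I'd save the reactor for dose responses. Continuous culture could improve consistency, but 3 L must run above 0.25 volumes a day to beat your present output. *N. viennensis* can manage roughly triple that on 2 mM feed.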